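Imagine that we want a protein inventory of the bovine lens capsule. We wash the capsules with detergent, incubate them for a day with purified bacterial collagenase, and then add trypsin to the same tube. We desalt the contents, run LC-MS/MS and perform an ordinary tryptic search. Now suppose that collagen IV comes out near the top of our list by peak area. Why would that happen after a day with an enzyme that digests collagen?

Cutting a protein does not take it out of the tube. In isolated retinal vascular basement membranes, this treatment leaves collagen IV a leading component when the whole digest is analyzed, with roughly an eighth to a fifth of matrix signal. Something similar can happen in a lens capsule, although we cannot borrow those numbers for it.

We know part of the story. A tryptic search misses most collagenase fragments of the triple helix. We also know that purified bacterial collagenase spares the non-collagenous domains, and that these yield searchable tryptic peptides.

Why the rank stays so high is unsettled. Perhaps the NC1 domains give especially intense peptides. Or perhaps most of the potential signal is lost, and the protein is so abundant that the remainder still ranks well. Either way, its signal share may understate its content.

So what do we do at the bench? First, and most importantly, we keep the whole digest, because the collagenase supernatant holds released collagen IV. Second, after reduction, alkylation and trypsin, we confirm by centrifugation and microscopy that nothing insoluble remains. Third, we run pilot replicates and divide the summed collagen IV peak areas by the total for matrix proteins, leaving out the variable cellular contribution. Fourth, we record our own chain ratio. An α1 signal about twice that of α2 would not certify recovery, since equal losses leave a ratio unchanged.

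Finally, if our conclusion depends on abundance, we search one digest again with relaxed specificity plus hydroxyproline. A substantial rise in share is a reason to try that broader search or NC1 peptide standards. Absolute content needs standards in any case.

For our inventory, we accept the high rank, leave its explanation open, and take the pilot as our baseline.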